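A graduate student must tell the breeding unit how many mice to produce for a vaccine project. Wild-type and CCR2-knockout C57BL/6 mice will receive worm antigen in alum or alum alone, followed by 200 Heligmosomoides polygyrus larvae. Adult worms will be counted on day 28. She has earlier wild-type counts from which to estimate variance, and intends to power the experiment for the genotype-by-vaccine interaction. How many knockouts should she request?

**1. How does a mouse come to yield a day-28 count?**

It must survive larvae breaking out of the gut wall around days 7–9. Unvaccinated CCR2 knockouts can die then with intestinal bleeding, whereas vaccinated knockouts survive and clear the worms. Her interaction could lose an entire group, however many mice she breeds.

**2. Which comparison should set the order?**

She should power for the difference in burden between vaccinated knockouts and vaccinated wild types, reported with a confidence interval. Wild-type alum controls confirm infection and supply the stated denominator in protection = 1 − (vaccinated mean / control mean). Survival goes beside the counts, and the interaction is tested only if all four groups remain largely intact.

**3. What extra animals does she need?**

Evidence for these deaths is limited, so she first needs a few unvaccinated knockouts for a pilot, with agreed humane endpoints and close checks on days 6–10. If any die or need culling, she should add matched groups for days 5–6. These measure larval establishment and cell recruitment, but not expulsion.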